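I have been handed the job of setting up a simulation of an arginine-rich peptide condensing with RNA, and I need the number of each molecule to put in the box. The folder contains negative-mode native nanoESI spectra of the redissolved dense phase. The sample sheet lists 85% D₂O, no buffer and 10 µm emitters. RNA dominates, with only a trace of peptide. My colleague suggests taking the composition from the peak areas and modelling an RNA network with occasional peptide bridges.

Everything in my simulation will inherit this ratio, so I need to know whether the peptide is really scarce. The entry that worries me is 85% D₂O. With wide emitters and negative polarity, that solvent can wipe out most of a peptide's signal and leave RNA looking normal. Sodium adducts apparently scatter the intensity until it sinks into the noise. I could be looking at a peptide-rich phase. Nor can I just blame the arginines, since basic peptides can show up well as negative ions from ordinary water.

Here is what I need before building anything.

1. Above all, I need an H₂O counterpart. I will ask for one preparation to be split and made up at equal concentration in 0, 10, 25, 50 and 85% D₂O.

2. I will have these run in replicate with the original emitter size, taking positive and negative spectra from each emitter with the tuning left alone.

3. For peptide and RNA separately, I will take the strongest peak and calculate its signal-to-noise in H₂O over that in each D₂O mixture. I will also count sodium steps, about 22/z apart, or 21/z for replacement of deuterium. If the peptide fades mainly in negative mode as those steps accumulate, the spectra offer no support for sparse bridges.

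4. I will request a rerun of the original material with a 1 µm emitter, then ammonium acetate or roughly 100 V of source activation, depending on the instrument. I expect only some signal back, and activation could separate bound partners.

5. I will get the actual ratio from quantitative NMR of fully dissolved dense phase, dividing each resolved, nonexchanging integral by its proton count. Even H₂O peak areas are unsuitable, because there the peptide can obscure RNA.

The evidence behind this concern is narrow, and there is no transferable factor for repairing the old areas. The solvent comparison will tell me whether it applies here, and the NMR ratio will set my molecule counts.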